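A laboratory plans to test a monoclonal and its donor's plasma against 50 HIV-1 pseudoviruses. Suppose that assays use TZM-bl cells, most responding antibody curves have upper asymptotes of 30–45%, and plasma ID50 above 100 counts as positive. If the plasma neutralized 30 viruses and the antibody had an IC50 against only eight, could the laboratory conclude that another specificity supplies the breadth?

The inference treats everything short of one criterion as negative. When a criterion describes only the most familiar positives, its mistakes collect among the rest and the count comes out low. Phosphorylation mapping offers an example: antibodies against a kinase's target motif also detect imperfect matches, so listing only perfect ones undercounts the sites detected.

Here the imperfect matches are viruses whose inhibition stops short of half. They have no IC50 at any dose, which understates breadth and could prompt a needless hunt for another specificity.

The conclusion therefore does not follow, since an antibody with low plateaus may share the plasma's target. Fit each curve with a free plateau T, midpoint m and slope h. Where T exceeds 20, calculate the concentration giving 20% absolute inhibition:

IC20 = m × [20/(T − 20)]^(1/h)

Accept reproducible values within the tested range. This working threshold needs validation: an irrelevant antibody should give no values, and weak neutralizers should remain narrow. Finally, calculate Spearman's correlation with ID50, tying resistant viruses at the least potent rank. Overlapping calls and a strong negative correlation would support shared specificity, although this antibody alone could not produce the plasma titres.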